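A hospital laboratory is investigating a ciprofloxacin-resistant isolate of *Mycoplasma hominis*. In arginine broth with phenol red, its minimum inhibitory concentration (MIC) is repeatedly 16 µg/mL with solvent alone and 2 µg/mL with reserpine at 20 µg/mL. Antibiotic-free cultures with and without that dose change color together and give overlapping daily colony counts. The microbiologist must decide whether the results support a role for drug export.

Divide the MIC without reserpine by the MIC with it: 16/2 = 8. This reproducible eightfold reduction exceeds the conventional fourfold threshold, so report that it supports a contribution from efflux.

Such a ratio becomes misleading when the inhibitor slows growth on its own. Wells then change color late, and the plate appears to show greater antibiotic susceptibility. This is a concern in *M. hyopneumoniae*, which is inhibited by 20 µg/mL reserpine and should be tested starting at 5 µg/mL. Here, however, both color timing and viable counts show that the isolate grows normally at the working dose. There is no reason to lower the concentration or repeat the plates, and a lower dose might block the pumps less completely.

The usual limits of interpretation apply. Reserpine acts on several transporter families, so the shift does not identify a particular pump. Efflux can also coexist with target mutations, which for ciprofloxacin are sought in the gyrase and topoisomerase IV genes. The report should give both MICs, their ratio, the reserpine concentration and the growth control findings.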